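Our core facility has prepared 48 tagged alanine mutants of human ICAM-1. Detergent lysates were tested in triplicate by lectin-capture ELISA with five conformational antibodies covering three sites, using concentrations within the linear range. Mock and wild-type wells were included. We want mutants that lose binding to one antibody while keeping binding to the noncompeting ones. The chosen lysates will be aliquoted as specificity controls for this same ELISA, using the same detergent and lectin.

We will select controls directly from the existing ELISA data. Confirmation on cells becomes necessary when lysate binding is used to claim that a membrane protein's fold tolerates substitution, since extracted and membrane-associated molecules can give different answers. Here the lysates will be used under the very conditions in which they were measured, so the ELISA already answers the question.

For each antibody, we will average the replicates and compute 100 × (mutant − mock)/(wild type − mock). Mutants with tag readings below about 40% of wild type will be dropped. Those below 50% with all five conformational antibodies will also be dropped, because a general loss says little about specificity.

A lysate will qualify when its target antibody gives less than 25% binding and the noncompeting antibodies each give more than 75%. Where several qualify, we will prefer good expression and replicates that lie well clear of the thresholds. The control records will describe each binding pattern after solubilization and lectin capture. No cell staining is required.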